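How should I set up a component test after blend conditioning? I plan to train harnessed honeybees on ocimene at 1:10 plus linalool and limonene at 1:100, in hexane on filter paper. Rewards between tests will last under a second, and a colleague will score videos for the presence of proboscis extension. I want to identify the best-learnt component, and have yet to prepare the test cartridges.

Most people would worry about satiation, but your rewards are brief enough to limit that.

Think instead about how little it may take to earn a "yes". If an endpoint is reached with a small share of the available capacity, large shortfalls leave no trace. Blood platelets are a good example: with their pulling force halved, they still spread into normal shapes, probably because shaping the cell takes little motor activity.

Extension can tell you as little about memory as shape does about force. Fill your cartridges only from the training vials and the bees may well answer each component about as often as the blend, probably because a concentrated odour compensates for a poor memory. You would overrate the two minor components and find no winner.

The differences that training concentrations hide show up about tenfold below the lowest of them, so make cartridges of every odorant at 1:1000, 1:100 and 1:10. Use another set of bees to establish that each is learnable and distinguishable at 1:1000. Train at least thirty for the real test, and work upwards through the dilutions, with odorants in random order at each. Look for your answer at 1:1000, where ocimene alone should sustain the blend's response rate.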